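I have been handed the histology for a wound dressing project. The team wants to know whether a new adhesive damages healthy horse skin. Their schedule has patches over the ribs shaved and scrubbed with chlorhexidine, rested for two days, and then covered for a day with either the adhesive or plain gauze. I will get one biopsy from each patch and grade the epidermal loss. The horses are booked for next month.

Ordinarily I would treat the gauze patches as intact skin, but that trusts three days to undo the shave and scrub. Horse skin can look recovered while still microscopically ulcerated and inflamed. If both sets have ulcers, equal grades could hide adhesive damage, and I could not call the product safe.

I will ask for gentle clipping instead, with shaving left until just before biopsy. That fix is unproven, so I need pilot samples. I also want prepared, uncovered skin and untouched skin, and I will blame the adhesive only for damage beyond the preparation background.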